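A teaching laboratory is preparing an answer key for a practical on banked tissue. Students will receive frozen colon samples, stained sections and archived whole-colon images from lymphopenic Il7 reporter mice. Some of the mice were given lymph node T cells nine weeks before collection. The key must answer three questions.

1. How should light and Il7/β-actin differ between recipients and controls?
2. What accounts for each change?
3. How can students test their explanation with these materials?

1. The usual guess is that both change alike. Instead, expect recipients to show less light but modestly higher Il7/β-actin.
2. T cells consume IL-7, reversing epithelial overgrowth and leaving fewer luminous cells. Target and reference RNA fall together, so qPCR largely cancels this loss. Consumption also seems to release Il7 from receptor-dependent repression, raising the ratio.
3. Students should count producers in the sections, divide light's fold change by the producers' fold change, and compare its direction with qPCR. This check matters because the pattern has not held in every laboratory.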